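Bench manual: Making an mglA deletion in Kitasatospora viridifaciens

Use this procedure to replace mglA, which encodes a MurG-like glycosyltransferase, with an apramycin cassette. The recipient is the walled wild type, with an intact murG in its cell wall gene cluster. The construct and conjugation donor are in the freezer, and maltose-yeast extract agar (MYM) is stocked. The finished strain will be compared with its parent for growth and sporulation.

1. Select on MYM as usual. High-sucrose recovery medium matters when murG is deleted and cells must switch to relying on MglA, because routine agar can then miss viable mutants. Here MurG keeps building the wall, and mglA alone is readily deleted on MYM.
2. Restreak on MYM and pick apramycin-resistant, backbone-sensitive colonies, which indicate a second crossover.
3. Verify complete loss of mglA by PCR, because these cells hold multiple chromosomes.
4. Compare independent mutants with the parent after about seven days, so that one odd clone cannot mislead you.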